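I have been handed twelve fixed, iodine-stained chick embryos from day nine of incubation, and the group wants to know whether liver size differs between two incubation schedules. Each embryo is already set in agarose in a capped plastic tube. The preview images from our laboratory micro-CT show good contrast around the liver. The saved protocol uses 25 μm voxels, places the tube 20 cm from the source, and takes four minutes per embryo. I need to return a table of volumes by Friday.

The detail that matters is that each embryo spends four minutes at 20 cm from the source. Stained embryos make me think about radiant heat, but that trouble arises in submicron work, where moist tissue sits close to the source for a long time and layers one cell thick can blur or deform. For that job I would wrap the tube in layers of reflective Mylar, since software cannot undo deformation. I would also embed in cocoa butter, which gives a uniform background even near 0.5 μm despite being crystalline.

These scans are brief and distant, and I am outlining an organ millimetres across. I have no reason to wrap or remount anything, so I will follow the usual routine.

1. I will check that each tube is sealed and that the embryo cannot shift in its agarose.

2. I will fix the tube rigidly to the stage, confirm that the liver stays in view through a full turn, and let the mount reach cabinet temperature.

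3. I will compare two projections taken at the same angle several minutes apart. If they differ, I will reseat the holder and let it settle again.

4. I will run the saved protocol on all twelve embryos, alternating between the groups.

5. I will reconstruct with identical settings, correct any small rigid drift in software, and inspect the slices for doubled edges.

6. I will segment each liver by intensity, correct the boundary where it touches other organs, and multiply the voxel count by 0.000015625 cubic millimetres.

Preparation can shrink tissue, so I will confirm that both groups had the same fixation and staining, and I will label the numbers as volumes of fixed, stained liver. With that caveat, the standard scan answers their question.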